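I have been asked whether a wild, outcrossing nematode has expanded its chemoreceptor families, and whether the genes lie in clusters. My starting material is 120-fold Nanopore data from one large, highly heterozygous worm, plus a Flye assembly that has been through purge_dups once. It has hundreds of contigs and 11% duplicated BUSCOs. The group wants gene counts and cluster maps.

Divergent alleles can assemble twice and break contigs, inflating my counts and splitting clusters. Another purge would leave those breaks. I will therefore align reads to the unpurged assembly with LAST and last-split, drop only those assigned to flagged allelic contigs, and rebuild with Flye. I will iterate, retuning depth cutoffs, until purge_dups finds no such contigs. Then I will polish and annotate the round, not necessarily the last, that best balances contiguity and low BUSCO duplication while retaining completeness. This is lightly tested, so it must outperform the assembly I inherited.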